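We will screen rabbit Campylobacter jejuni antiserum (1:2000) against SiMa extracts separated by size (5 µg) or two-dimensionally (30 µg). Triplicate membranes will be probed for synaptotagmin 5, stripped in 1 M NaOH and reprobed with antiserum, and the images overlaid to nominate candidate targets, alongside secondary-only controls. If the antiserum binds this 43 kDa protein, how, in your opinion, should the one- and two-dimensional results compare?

The two separations provide different strengths of evidence. A one-dimensional gel sorts by size alone, and the region around 43 kDa contains many proteins, including abundant actin. A shared band there is compatible with binding to synaptotagmin 5 but does little to identify it. The two-dimensional gel adds isoelectric point, so a chance match is much less likely. Probing the same membrane twice also removes gel-to-gel variation from the overlay, and the first probe shows directly whether synaptotagmin 5 has been recovered and resolved.

The step that most deserves thought is stripping, because any synaptotagmin antibody left behind could produce a perfect but false match. However, 1 M NaOH is a harsh treatment that should remove bound antibody effectively, and the planned secondary-only controls, applied after stripping, will reveal any remainder. Alkali may also cost some antigen, but that would weaken a true signal without moving it or creating a match. The proteins have already been denatured for electrophoresis, so the screen mainly detects linear epitopes in any case. Stripping is therefore no reason to expect the two formats to disagree.

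Their intensities need not be equal. The two-dimensional gel receives six times as much extract, but focusing loses some material, particularly membrane proteins, and may divide one protein among several charge forms. The polyclonal antiserum will probably also recognise other bands and spots, which does not count against a match.

If the antiserum binds synaptotagmin 5, the two results should agree. The one-dimensional blot should show an antiserum band overlying the synaptotagmin 5 band at about 43 kDa, and the two-dimensional blot should show a coincident spot, or short train of spots, at the same mass and isoelectric point as the synaptotagmin 5 signal. Agreement across the triplicates would justify nominating it as a candidate target, with the two-dimensional match carrying most of the weight.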